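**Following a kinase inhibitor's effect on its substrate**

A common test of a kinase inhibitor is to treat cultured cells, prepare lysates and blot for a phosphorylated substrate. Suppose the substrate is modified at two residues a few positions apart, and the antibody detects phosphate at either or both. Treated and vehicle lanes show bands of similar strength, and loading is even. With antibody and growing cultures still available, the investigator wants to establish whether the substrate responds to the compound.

The blot cannot settle this, because a molecule that drops from two phosphates to one still binds the antibody. Approximately,

Band fold change = f × single-form fold change + (1 − f) × double-form fold change,

where f is the single form's share of baseline signal. A rise in one form can cancel a fall in the other. The remedy is to collect both with the same antibody and measure them separately by mass.

1. Select a protease that leaves the epitope and both sites on one peptide. Calculate masses, including missed cleavages, at 79.97 Da extra per phosphate.
2. Grow vehicle cultures in light SILAC medium and treated cultures in heavy. Combine equal amounts of protein.
3. Denature, reduce, alkylate and digest 100–200 µg, then desalt on C18.
4. Incubate overnight at 4°C with antibody covalently coupled to magnetic beads. On separate beads, capture an unmodified peptide to report total substrate.
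5. Wash with PBS, 10 mM ammonium bicarbonate and water, beginning with buffered 1 M KCl if background is high.
6. Elute as small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Identify peaks by reflector mode or MS/MS, and quantify in linear mode.
7. Match isotope partners. Lys8/Arg10 labels add 8 Da per lysine and 10 Da per arginine.
8. Divide each form's heavy/light ratio by that of the unmodified peptide, and report the two results separately.

A fall in the double form is a response, however steady the band. Check that label swaps invert the raw ratios, that replicate captures and missed-cleavage versions agree, and that another pathway marker responds on a blot.

Peak heights across forms do not give occupancy, since capture and ionisation efficiencies can differ. Locating a lone phosphate requires MS/MS. Evidence for opposing changes is narrow, so let these measurements decide whether they occur in your cells.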